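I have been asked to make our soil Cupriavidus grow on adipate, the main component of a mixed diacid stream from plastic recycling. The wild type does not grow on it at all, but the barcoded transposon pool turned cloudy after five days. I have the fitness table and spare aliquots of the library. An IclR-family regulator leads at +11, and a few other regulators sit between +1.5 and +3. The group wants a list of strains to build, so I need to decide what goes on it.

If I wrote down only the winner, I could deliver a strain that barely grows. Fitness is roughly log2(final abundance/initial abundance), with the typical gene set to zero. Here the typical mutant is not dividing, so even a feeble grower can reach +11. Each mutant also has just one insertion. If a second repressor holds back another part of the pathway, the cell I really want was never in the pool.

My main job is therefore to find that partner before cloning. I will screen the pool on adipate, glutarate, pimelate and suberate, with succinate as the control, making sure the set includes acids the parent uses poorly and acids it uses well.

I will list every regulator with fitness above 1 and a t-score above 4 on adipate, however distant from the leader, and favor those that score strongly on a related diacid but not on the control. Then I will examine neighboring operons and the targets of homologs. An enriched regulator beside catabolic genes depleted in the same condition probably represses them. I want a pair covering complementary steps, perhaps activation and oxidation. I will map those steps on substrates the parent can use, since one mutant's takeover may mute the adipate scores.

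The first build will contain three in-frame deletion strains: the leader, the best-supported partner, and the double. **The double must not wait for either single to work**, because a necessary partner may do nothing alone. Unsupported hits can wait.

I will compare all three with the wild type in replicated curves on every diacid, judging lag, rate and final density and watching for trade-offs. I will also measure each acid's depletion from the real stream, keeping the sole-carbon tests because one acid may induce the enzymes for another.

None of this can supply missing enzymes, and the precedent is thin, with an unconfirmed mechanism. It justifies two extra strains. If a single matches the double, I will keep the single.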